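Can a larger dose do less than a small one?

Flavonols, a family of plant compounds, can stop Staphylococcus aureus growing within a narrow range of concentrations, while the bacteria grow again above it. Clumping or precipitation may be responsible. A screen confined to high doses discards compounds that work.

A greasy antibacterial peptide, placed in a well cut into agar, can clear the surrounding bacteria at a modest dose and leave no clear zone at ten times that dose. Nobody knows why, since a solubility limit alone would make the zone level off.

Both substances mix poorly with water, and neither keeps its effect as the amount rises.

Exercise

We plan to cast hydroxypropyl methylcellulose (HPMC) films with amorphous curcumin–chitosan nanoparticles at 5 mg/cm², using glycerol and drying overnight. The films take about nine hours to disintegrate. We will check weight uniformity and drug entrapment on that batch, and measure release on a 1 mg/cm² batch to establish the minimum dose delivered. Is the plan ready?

Solution

No. It lets one amount of a poorly soluble substance vouch for another, although the response to such substances can turn downward. Loading here matches dose in the bacterial tests, and released drug matches inhibition. Those screens miss a good low range, whereas this plan would miss a bad high one and overstate delivery. Drug probably precipitates inside the lingering gel, which weight and entrapment checks would not reveal.

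The mass released at low loading is no minimum. At 5 mg/cm², expect these films to release only a few percent in four hours, which can be under half the mass from the lighter film. Measure both loadings together and report mg/cm² alongside percentages. Include hydroxypropyl starch at the full loading, because this faster-disintegrating matrix restores release. Replacing glycerol with propylene glycol does not, and a little alginate helps only at low loading.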